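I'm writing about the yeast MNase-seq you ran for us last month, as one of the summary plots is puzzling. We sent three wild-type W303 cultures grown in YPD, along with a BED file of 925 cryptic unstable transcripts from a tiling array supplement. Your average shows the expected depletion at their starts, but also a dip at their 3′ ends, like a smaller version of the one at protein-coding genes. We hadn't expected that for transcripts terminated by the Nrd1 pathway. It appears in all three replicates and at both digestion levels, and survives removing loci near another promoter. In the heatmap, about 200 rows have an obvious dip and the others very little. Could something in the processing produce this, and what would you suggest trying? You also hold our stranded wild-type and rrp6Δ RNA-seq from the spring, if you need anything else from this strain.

Processing is unlikely to create a dip in the same 200 rows throughout. My best guess is that many of those entries are not cryptic unstable transcripts (CUTs) in your strain. Array catalogues can include stable, polyadenylated transcripts, whose 3′ depletion then shows in the average. Array boundaries are also approximate, and some entries may end within a neighbouring gene's depleted 3′ region, which your promoter filter would miss.

I suggest we first check all 925 against your spring RNA-seq, after confirming the BED file's genome build and matching growth conditions. A sustained rise of about twofold or more in rrp6Δ on the correct strand confirms a CUT. Good coverage without a rise argues against one, while low coverage leaves it undecided. We would plot these groups separately beside coding genes and stable noncoding transcripts, trying nearby cutoffs too. If the dip is concentrated in unconfirmed entries, describe CUTs from the confirmed set. Report a flat profile as showing no well-defined 3′ depleted region, since variable termination can blur one.

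If confirmed CUTs keep the dip, we would redraw their boundaries and flag ends within about 200 bp of a coding gene's end or a tRNA. Transcripts can be extended in rrp6Δ, so published Nrd1 and Nab3 crosslinking data would help place the ends.

Next, we should compare AT content and mappability between rows with and without the dip. MNase favours AT-rich DNA at both digestion levels, and discarding multimapping reads leaves reproducible gaps. Published naked DNA digests or chemical cleavage maps would test for enzyme bias without new samples.

A dip that survives these checks is probably real for that subset, and I would look for Reb1 or Abf1 sites there, since Reb1 in particular can both exclude nucleosomes and block polymerase.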